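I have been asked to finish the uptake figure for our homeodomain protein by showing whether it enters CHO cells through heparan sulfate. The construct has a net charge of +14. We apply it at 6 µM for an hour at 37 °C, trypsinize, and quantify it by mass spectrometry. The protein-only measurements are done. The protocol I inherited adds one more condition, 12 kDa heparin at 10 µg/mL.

The signal in each lysate comes from protein that crossed the membrane directly plus everything held in endosomes. Heparin can lower it by competing with the surface. It can also raise it severalfold, probably because long chains collect excess protein into aggregates that get endocytosed. Trypsin cannot remove those once they are inside.

My inherited dose gives 10/12 = 0.83 µM chains, or about seven proteins per chain. Capacity is roughly chain charge over protein charge, 55/14, or four. With protein in excess, uptake could go either way, and labs differ on what low doses do. One dose will not answer my question.

I will run 0, 3, 10, 18, 55 and 120 µg/mL before choosing replicate numbers. The competition control starts near 55, where the ratio falls to a third of capacity. I will check protein alone and low-dose and high-dose mixtures by light scattering, and dose them unspun.

If a rise coincides with particles, reverses at 4 °C against a cold control, and vanishes with a 20-residue heparin fragment, I will attribute it to aggregate endocytosis. Heparinase will test dependence itself.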